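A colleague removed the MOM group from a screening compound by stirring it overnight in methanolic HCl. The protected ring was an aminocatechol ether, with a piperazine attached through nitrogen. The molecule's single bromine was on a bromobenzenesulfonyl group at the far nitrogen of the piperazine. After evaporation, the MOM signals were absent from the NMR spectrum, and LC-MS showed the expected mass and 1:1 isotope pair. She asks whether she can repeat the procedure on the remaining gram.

She can go ahead with HCl. Loss of bromine, or its replacement by chlorine, is a concern when the bromine sits directly on a very electron-rich ring, especially para to the new hydroxyl and ortho to an amino group. That situation calls for HBr generated from acetyl bromide in methanol. Her bromine is on a separate ring, deactivated by a sulfonyl group, so the catechol ring's donors cannot promote the protonation thought to start the exchange. The same conditions and routine checks are appropriate for the remaining gram.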